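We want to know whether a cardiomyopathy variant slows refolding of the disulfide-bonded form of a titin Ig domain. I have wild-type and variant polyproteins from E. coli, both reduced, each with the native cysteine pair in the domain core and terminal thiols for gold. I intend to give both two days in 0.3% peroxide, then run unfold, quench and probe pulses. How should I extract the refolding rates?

First change the oxidation, or your rates may mostly describe reduced protein, because core pairs respond poorly to peroxide alone. Supplement the 0.3% peroxide with 1 mM CuCl₂ overnight, without EDTA or reductant, moving from 4 °C to room temperature if conversion is low. Regenerate the terminal thiols with ice-cold 20 mM TCEP for 30–60 minutes, which well-buried disulfides tolerate, and run size exclusion. Yields vary by domain, so verify shortened steps in both proteins. Then, counting only shortened unfoldings, fit the refolded fraction against quench time t to A(1 − exp(−kt)), where A is the plateau and k is the rate.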